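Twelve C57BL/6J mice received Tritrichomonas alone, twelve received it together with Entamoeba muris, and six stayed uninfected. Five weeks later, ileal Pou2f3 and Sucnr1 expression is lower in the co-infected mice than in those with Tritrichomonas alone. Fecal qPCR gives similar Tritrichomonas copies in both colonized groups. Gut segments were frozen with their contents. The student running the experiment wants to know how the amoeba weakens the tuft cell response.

**1. What is the usual reading, and what is wrong with it?**

Equal fecal copies are taken to mean equal colonization, so the amoeba is credited with suppressing the host. However, shedding can hold steady while the cecal population shrinks, and it is cecal burden that tracks ileal tuft transcripts.

**2. What should the student measure first?**

She should measure Tritrichomonas in cecal contents. She extracts DNA from about 150 mg per mouse, bead-beating before and after five minutes at 95°C, and runs ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Ileal contents are a poor substitute because amplification is erratic. Cecal succinate can stay high even when the response weakens.

**3. How should she interpret the result?**

She plots each mouse's transcripts against cecal and fecal copies separately, then fits expression against cecal burden, group and sex. If co-infected mice sit lower along one shared line, the weaker response is associated with lower burden. A gap at comparable burdens suggests an additional mechanism. The supporting evidence is limited and correlational, so neither outcome proves a cause.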